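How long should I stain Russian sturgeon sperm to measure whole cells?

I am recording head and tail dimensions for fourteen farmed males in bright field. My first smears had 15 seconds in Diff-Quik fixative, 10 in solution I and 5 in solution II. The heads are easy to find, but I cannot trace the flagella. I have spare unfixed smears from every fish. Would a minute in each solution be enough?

Switch to Spermac for your spare smears, and take the head measurements from those too. Diff-Quik swells Russian sturgeon sperm heads despite fixation, even on your current schedule. A minute per solution makes that worse and yields only faint tails. Five seconds spares the heads but leaves tails barely visible. Treating all slides alike will still leave you with oversized heads.

Put each smear in the Spermac fixative for 5 minutes, then air-dry it at 37 °C for 15 minutes. Stain for 1 minute each in A, B and C, rinsing in tap water after every solution. Once it is dry, photograph at 1000× and measure about 30 cells per male. Include the acrosome in the head and the midpiece in the tail, and record cells with an acrosomal filament separately.

Expect heads about 8 µm long and 1.3 to 1.5 µm wide, with tails a little over 50 µm, close to electron microscopy dimensions. The evidence is limited, so inspect a few slides first. Rounded or much wider heads suggest swelling, and much shorter tails suggest unstained tips.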